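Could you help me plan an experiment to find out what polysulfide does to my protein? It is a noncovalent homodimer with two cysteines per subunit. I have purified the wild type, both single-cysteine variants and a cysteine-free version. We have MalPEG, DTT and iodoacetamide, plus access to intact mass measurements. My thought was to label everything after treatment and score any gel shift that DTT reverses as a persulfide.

The most important addition is an unlabeled aliquot of every sample. Polysulfide can tie subunits together covalently, and MalPEG treatment can undo the link. Your scoring could then call a sample persulfidated monomer when all of it had been dimer.

1. Set up all four proteins at 20 µM and pH 8. Incubate each for 15 minutes at 30 °C under three separate conditions: 1 mM DTT, 5 mM CuCl₂, and 0.5 mM polysulfide.
2. Split every reaction three ways. Keep the first unlabeled, add 1–5 mM MalPEG to the second, and give the third MalPEG and then excess DTT.
3. Load them in adjacent lanes for non-reducing SDS-PAGE. Do not boil them.
4. Calculate crosslinking as dimer/(dimer + monomer), using unlabeled intensities only. Labeling yield cannot replace this number. Neither can the copper control, whose disulfides withstand MalPEG.
5. Collect intact masses with and without iodoacetamide. Allow 32 Da per added sulfur and 57 Da per alkylation, giving 89 Da for a trapped persulfide. Include the dimer range, since MALDI may show monomer peaks from material that is dimeric on gels.

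Read each set of lanes together. A starting monomer that gains removable PEG supports a persulfide or longer chain, provided it cannot bridge internally. A starting dimer that becomes PEGylated monomer points to a sulfur bridge broken during labeling. A dimer that opens only with DTT fits a disulfide. If wild-type monomer refuses the label, suspect an internal bridge, with extra sulfur mass but no alkylation marking it as a polysulfide bridge.

Judge the variants individually, because they may crosslink heavily even when the wild type hardly does.

The support for this cleavage is qualitative and narrow, and its mechanism is unproven. Leftover polysulfide may contribute, but desalting is not an established cure, so keep the unlabeled comparison even if you desalt.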